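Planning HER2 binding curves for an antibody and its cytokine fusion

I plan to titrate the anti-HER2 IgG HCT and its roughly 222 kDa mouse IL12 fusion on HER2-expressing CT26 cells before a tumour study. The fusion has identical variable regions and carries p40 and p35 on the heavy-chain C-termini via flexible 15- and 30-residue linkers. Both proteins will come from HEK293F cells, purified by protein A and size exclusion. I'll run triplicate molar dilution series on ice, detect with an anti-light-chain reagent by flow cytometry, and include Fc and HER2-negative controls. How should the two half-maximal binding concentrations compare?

An IgG binds through the variable domains at the tips of its two Fab arms, and the half-maximal concentration on cells reflects their affinity and their ability to bind bivalently. Your two proteins share those domains and that valency.

Could the added IL12 get in the way? It would have to cover the binding sites or restrict the arms, but it sits at the far end of the Fc, roughly 10 nm away, on flexible linkers. Appreciable obstruction is therefore unlikely. Size exclusion removes aggregates that could alter avidity, incubation on ice limits internalisation, and the detection reagent sees the same light chains in both proteins.

The half-maximal concentrations should be about the same, with largely overlapping curves, probably within the roughly twofold variation usual for this assay. Your molar series already allows for the mass difference, with 1 nM being about 0.15 μg/mL of IgG and 0.22 μg/mL of fusion. The Fc control and HER2-negative cells should stay near background.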